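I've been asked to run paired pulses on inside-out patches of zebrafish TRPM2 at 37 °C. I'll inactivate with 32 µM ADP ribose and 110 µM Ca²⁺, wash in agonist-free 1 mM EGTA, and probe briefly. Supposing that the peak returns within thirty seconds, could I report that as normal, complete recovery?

I'm treating a wash as empty when it still holds about 1 nM Ca²⁺. A tight enough site stays filled despite washing, so the baseline is already treated. Human UDP-glucose dehydrogenase, for instance, keeps a bacterial inhibitor through dialysis and looks sluggish by nature. Inactivated human TRPM2 probably holds Ca²⁺ so firmly that EGTA permits no recovery.

For that to mislead me, 1 nM would have to keep my channels inactivated. But mine are zebrafish channels, which recover fully in this wash at 37 °C, with a time constant near 5 s. Thirty seconds is six time constants, so I could report complete recovery. I'll keep the EGTA, probe for 1–2 s, and fit the peaks against cumulative wash time.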